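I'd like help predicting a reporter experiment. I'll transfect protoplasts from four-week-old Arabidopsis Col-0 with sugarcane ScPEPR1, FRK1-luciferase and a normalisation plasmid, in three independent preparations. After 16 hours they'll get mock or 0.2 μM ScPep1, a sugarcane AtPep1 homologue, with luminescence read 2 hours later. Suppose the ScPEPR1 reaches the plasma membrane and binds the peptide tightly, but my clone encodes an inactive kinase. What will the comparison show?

We have a receptor that binds peptide, so let's ask what else could carry a signal to FRK1. Col-0 supplies its own PEPR1 and PEPR2, which might recognise ScPep1. However, Peps and their receptors have diverged between grasses and Brassicaceae, and recognition is largely restricted to each family. Substantial activation at 0.2 μM is therefore unlikely.

Could host BAK1 rescue our dead kinase? It may still join the complex, and some receptors tolerate losing catalysis, but PEPR signalling normally involves phosphorylation by the receptor itself. We would need an unusually effective bypass.

Now we consider the handling. Wall digestion, PEG, plasmid DNA and osmotic stress can raise FRK1 expression, and damaged cells can release native Peps. Both arms share those effects, and 16 hours allows recovery. Matched solvent and normalisation cover addition and transfection differences, while only a contaminating elicitor in the peptide would act selectively, which we have no reason to suspect.

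We should therefore see similar normalised luminescence with ScPep1 and mock, roughly onefold induction above a measurable baseline. That flat result would not show a failure to bind. An AtPep1-treated aliquot would confirm that the cells can respond, and a kinase-intact clone would test ScPEPR1 function.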